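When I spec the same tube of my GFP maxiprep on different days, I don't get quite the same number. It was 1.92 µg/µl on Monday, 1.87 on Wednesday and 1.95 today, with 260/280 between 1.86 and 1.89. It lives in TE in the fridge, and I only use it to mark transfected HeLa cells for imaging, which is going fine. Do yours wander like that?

That much wander is normal. Your readings are all within about 2% of their 1.91 µg/µl average, which is ordinary variation from blanking, pipetting and the instrument, and the 260/280 ratios are right for clean DNA.

Label the tube 1.9 µg/µl and carry on without measuring it again. It will keep for months in TE in the fridge, and just needs a flick and a quick spin before use.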